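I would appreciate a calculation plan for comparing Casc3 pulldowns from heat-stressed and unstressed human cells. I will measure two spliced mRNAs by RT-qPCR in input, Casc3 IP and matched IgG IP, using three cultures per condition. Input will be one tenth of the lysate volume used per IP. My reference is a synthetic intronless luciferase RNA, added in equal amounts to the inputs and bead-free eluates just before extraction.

An intronless reference causes trouble when it is a cellular transcript that gets enriched during the IP. Casc3 does crosslink to that category of human RNA above controls, and using an enriched member as background makes targets look less bound. Different groups get different answers on this, so such references need checking against a control pulldown.

Your luciferase RNA enters after the beads are gone. The IP has no opportunity to enrich it, and it simply reports losses during extraction and later handling. The ordinary spike-in calculation applies.

1. Verify that the assays run near 100% efficiency.
2. In each tube, calculate D = Cq_target − Cq_luciferase.
3. For each pulldown, calculate percent input = 100 × 0.1 × 2^(D_input − D_IP).
4. Divide the Casc3 percentage by the IgG percentage for the same target, and present both percentages with the ratio.

Use each culture's own input, since heat stress can alter transcript abundance. Go ahead with the luciferase correction and compare the three stressed cultures with the three unstressed ones.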